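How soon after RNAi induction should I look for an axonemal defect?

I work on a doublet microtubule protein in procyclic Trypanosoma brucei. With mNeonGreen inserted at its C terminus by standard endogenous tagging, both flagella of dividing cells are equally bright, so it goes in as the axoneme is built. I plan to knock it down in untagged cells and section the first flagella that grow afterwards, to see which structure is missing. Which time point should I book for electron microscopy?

Best answer: Before booking, confirm that growing flagella normally contain your protein. C-terminal tagging can make a late arrival enter early while localising correctly, possibly by replacing the regulatory 3′ UTR or disturbing interactions. Your structure might then be absent from growing flagella even without RNAi.

Make an N-terminal mNeonGreen line that keeps the native 3′ UTR, and compare background-subtracted intensity per micrometre within dividing cells. If the flagella still match, your plan is supported. If the old one is brighter, check wild-type cells with an antibody first. Nobody knows how common this artefact is.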